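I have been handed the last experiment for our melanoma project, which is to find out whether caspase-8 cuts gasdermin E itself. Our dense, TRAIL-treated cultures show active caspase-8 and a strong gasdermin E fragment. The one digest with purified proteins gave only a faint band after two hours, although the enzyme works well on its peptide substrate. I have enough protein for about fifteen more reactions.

My instinct is to add enzyme, but those crowded, dying cells may be acidic, and our buffer is pH 7.4. Caspase-8 cuts gasdermin E weakly there and much better at 6.5. I will first compare pH 7.4, 7.0 and 6.5, using 2 µM substrate with and without 100 nM enzyme. At 6.5, an inhibitor and the D270A mutation should each remove the band.

Caspase-3 also cuts at Asp270, so our cellular fragment could come from either enzyme. Acidified cells seem able to bypass caspase-3, but that evidence is thin. I need our own intracellular pH readings and separate knockdowns.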